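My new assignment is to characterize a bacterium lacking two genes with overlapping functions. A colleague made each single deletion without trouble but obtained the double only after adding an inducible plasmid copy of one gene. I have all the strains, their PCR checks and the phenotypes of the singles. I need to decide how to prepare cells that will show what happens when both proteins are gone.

Construction records like these come from recombination followed by competition, and either can hide a living mutant. So I will try curing before depletion, where leaky expression could mask the phenotype. I will passage without antibiotic or inducer, pick sensitive colonies and confirm them by PCR. Sequencing the parent, intermediate and cured strains will expose extra mutations, which I will test through gene restoration and separate knockouts. Then I can assay the verified null against plasmid-free controls in unsupplemented medium. Viability is not guaranteed, so depletion remains my fallback.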